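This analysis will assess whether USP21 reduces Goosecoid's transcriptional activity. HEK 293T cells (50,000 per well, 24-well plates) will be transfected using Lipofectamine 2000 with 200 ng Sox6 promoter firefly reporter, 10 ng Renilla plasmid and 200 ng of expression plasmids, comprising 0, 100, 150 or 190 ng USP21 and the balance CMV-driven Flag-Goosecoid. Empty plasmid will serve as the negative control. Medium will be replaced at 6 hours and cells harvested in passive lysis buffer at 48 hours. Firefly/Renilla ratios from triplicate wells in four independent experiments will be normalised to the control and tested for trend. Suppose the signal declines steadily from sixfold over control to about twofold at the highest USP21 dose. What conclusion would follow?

The decline would not show that USP21 reduces Goosecoid's activity, because the design removes Goosecoid as it adds USP21.

With expression plasmid fixed at 200 ng, USP21 doses of 0, 100, 150 and 190 ng leave 200, 100, 50 and 10 ng of Goosecoid plasmid. That twentyfold reduction would be harmless only if the reporter response were already saturated at 10 ng, which we have no reason to assume. A fall from sixfold to twofold is entirely plausible with USP21 doing nothing. Renilla corrects for transfection efficiency and cell recovery, but cannot correct for the composition of the mixture. A significant trend across four experiments would show only that the confounded result is reproducible.

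The design will therefore be changed. Goosecoid will be fixed at a subsaturating dose, for example 50 ng, with 0, 50, 100 or 150 ng USP21 and matching empty vector to reach 200 ng. Each USP21 dose will also be tested without Goosecoid to measure its own effect on the reporters. Flag-Goosecoid will be immunoblotted in parallel lysates, since co-expression of a deubiquitinase could alter its abundance even at constant DNA input.

If activation over the corresponding USP21-only control still falls with dose while Goosecoid protein does not, we will conclude that USP21 reduces Goosecoid's activity on the Sox6 reporter.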